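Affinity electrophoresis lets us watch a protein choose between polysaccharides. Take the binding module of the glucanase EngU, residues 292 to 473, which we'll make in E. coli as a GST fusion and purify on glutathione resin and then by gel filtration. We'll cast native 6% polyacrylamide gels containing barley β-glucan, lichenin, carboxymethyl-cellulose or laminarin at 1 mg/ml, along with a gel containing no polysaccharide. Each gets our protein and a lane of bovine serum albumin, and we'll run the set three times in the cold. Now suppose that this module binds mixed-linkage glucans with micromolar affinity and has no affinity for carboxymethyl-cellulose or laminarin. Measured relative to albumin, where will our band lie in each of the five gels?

I'll start with what else travels with the module. GST could in principle stick to a polysaccharide, but it is a soluble glutathione-binding protein with no recognised glucan site. To mislead us, it would need to spend a substantial fraction of the run bound, and to mimic the expected pattern it would have to prefer mixed-linkage glucans. That seems unlikely, and a GST-only lane would confirm it cheaply. GST does dimerise, giving a fusion of roughly 90 to 95 kDa with two binding modules. That changes the baseline mobility and may strengthen retention, but shouldn't create a new specificity.

Next I consider the polymers as gel ingredients. Carboxymethyl-cellulose is charged and viscous, so it could alter migration without specific binding. At 0.1%, against 6% acrylamide and with running buffer present, I expect only a small effect, much of which the albumin reference will absorb. Laminarin is short and poorly immobilised, which could hide binding, but here there is none to hide. Barley glucan and lichenin are long enough to stay entangled, provided they are fully dissolved before casting.

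Is there enough ligand? At 1 mg/ml I have about 6 mM glucose units, or very roughly 0.1 to 1 mM binding sites. With a dissociation constant of a few to ten micromolar, the module is bound about 90% of the time or more, even before any help from dimerisation.

In the plain gel, I expect our band to run behind albumin, perhaps at roughly half its distance, although the exact position depends on charge. It will have essentially that same relative mobility in carboxymethyl-cellulose and laminarin. In barley β-glucan and lichenin, it will be strongly retarded, at or just below the well, while albumin runs normally. Those two gels will probably both be too retarded to rank the affinities without lowering the glucan concentration.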